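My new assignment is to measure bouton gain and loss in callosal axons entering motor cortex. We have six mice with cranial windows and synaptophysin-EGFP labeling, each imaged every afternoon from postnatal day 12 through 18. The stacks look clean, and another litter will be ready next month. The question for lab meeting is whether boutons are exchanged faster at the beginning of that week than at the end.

Puncta this young can wander, divide and coalesce within minutes, yet wandering inside a volume leaves the count intact. So I can trust afternoon totals much more than afternoon identities. Linking dots between days would turn one traveler into a death and a birth, probably most often early in the week, creating exactly the trend we are looking for. Could I keep just the big ones? No, they are not reliably stationary either.

I'll freeze the detection settings, count matching volumes, and set aside days with regrown bone or drifting intensity. For every field I'll plot D = count/volume and 100 × (D₂ − D₁)/D₁, keeping track of its mouse. My slide must say net change, since equal gain and loss would be invisible.

For the next litter, I'll book 30-minute recordings at both ages, with a stack every half minute. Those will give moving fractions for each size class, along with separate split and merge rates. I don't know how inflated daily rates would be, but I can at least check how far our puncta travel.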